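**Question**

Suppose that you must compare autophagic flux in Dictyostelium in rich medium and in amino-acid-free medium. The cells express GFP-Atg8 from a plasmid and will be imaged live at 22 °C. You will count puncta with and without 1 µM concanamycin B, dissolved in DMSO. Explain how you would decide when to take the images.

**Model answer**

The assay defines a process by what an inhibitor changes. Whenever an inhibitor has another action on the measured quantity, the calculation includes that too. Thus the transporter blocker S0859 also silences neuronal GABA-A receptors, and the consequences can be wrongly ascribed to transport.

Here, prolonged treatment probably disturbs other structures that the reporter labels. Extra puncta would overstate flux, so the time of greatest accumulation may be a poor choice.

I would pilot wild type alongside an atg1 knockout expressing the same reporter. Both would receive drug or DMSO in each medium for 30, 60, 90 and 120 minutes, with viability monitored because the mutant tolerates starvation poorly. Lysosomal impairment plus repeatable wild-type accumulation gives the lower limit. Departure of the knockout's drug-minus-DMSO count from zero gives the upper limit, even with inhibition unfinished. Ninety minutes is plausible but unvalidated in starvation, so I would confirm a negligible knockout response at my chosen time in both media.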